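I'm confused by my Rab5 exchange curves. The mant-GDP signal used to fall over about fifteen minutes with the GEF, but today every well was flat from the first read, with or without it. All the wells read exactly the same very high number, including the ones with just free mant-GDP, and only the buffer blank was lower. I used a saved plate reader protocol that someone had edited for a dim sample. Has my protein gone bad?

Your protein is probably fine. Identical, very high readings, even from free mant-GDP, point to a saturated detector, most likely because the gain was raised for that dim sample.

Restore the settings from an old successful run, or adjust the gain so that your brightest well, Rab5 loaded with mant-GDP, reads about 70% of maximum. Check that excitation is near 360 nm and emission near 440 nm, and keep the gain fixed throughout. A twofold dilution series of free mant-GDP should now give proportional readings. If it still hits the ceiling, lower the gain further.

Then repeat with fresh reactions, with and without GEF, since today's will have finished exchanging. Record a short baseline before adding excess unlabelled nucleotide, and save the protocol under your own name.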